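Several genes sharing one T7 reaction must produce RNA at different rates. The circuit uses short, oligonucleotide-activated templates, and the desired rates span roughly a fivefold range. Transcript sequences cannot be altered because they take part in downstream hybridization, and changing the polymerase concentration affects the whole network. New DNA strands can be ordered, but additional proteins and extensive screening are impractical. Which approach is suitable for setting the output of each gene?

Set each gene's rate through its template concentration, keeping the same promoter throughout. A fivefold range is easily covered, and neither the transcripts nor the polymerase concentration need change.

1. Measure each fully activated template alone at a common concentration, such as 25 nM, because transcript sequence affects the rate. A timed denaturing gel with standards is sufficient.
2. Scale each template according to its target rate, for example between 10 and 50 nM. Keep the total low enough that doubling all templates roughly doubles the output, since genes otherwise compete for polymerase.
3. Supply each activator in modest excess over its template, and rescale any inhibitor strands, because free activator shifts switching thresholds.
4. Check the rates in the complete mixture and make one proportional correction.

If template or activator concentrations are fixed by the circuit's switching behavior, weaken the promoters of the slower genes instead. Where the activator leaves a nick at −12, have it complete the template strand for fast genes and the nontemplate strand for slow ones. A nontemplate nick roughly halves the rate at 30 °C with the same promoter sequence, though the ratio needs checking in your constructs.

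For larger reductions, single substitutions upstream of the start site leave the RNA unchanged, and published T7 promoter variant data let you choose three or four candidates spanning the range. Pick positions outside the activator's binding site and test them in your own construct, as a nicked promoter may be weakened more than an intact one.

For later fine adjustment, a subsaturating amount of activator also works, provided that strand is not itself regulated by the circuit.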